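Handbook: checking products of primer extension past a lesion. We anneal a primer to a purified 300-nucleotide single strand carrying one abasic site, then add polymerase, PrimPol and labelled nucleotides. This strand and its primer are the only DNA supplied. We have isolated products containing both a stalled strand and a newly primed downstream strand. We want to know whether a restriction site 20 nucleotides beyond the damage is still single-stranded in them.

1. Digest with the duplex-specific enzyme for that site, the usual first choice. At complete forks, lagging-strand daughters can resist such a close cut, which calls for sites staggered to about 85 nucleotides and identification of the surviving strands. Here only one template strand is present, so no lagging-strand daughter forms and one enzyme suffices.
2. Digest a fully duplex version alongside, because incomplete cutting would mimic a gap.
3. Run both on a native gel. If the control cuts completely, read resistant product as lacking complete duplex at that site.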